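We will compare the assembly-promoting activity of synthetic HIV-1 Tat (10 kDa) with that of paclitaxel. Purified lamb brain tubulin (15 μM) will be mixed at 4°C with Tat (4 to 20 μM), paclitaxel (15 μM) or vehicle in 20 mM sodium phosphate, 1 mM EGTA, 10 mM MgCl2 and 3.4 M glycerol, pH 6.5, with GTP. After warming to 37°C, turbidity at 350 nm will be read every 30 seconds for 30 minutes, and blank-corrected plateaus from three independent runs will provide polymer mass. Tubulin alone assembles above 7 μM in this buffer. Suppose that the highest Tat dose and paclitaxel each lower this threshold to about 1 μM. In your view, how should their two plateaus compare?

The mass balance comes first. Of 15 μM tubulin, roughly the critical concentration remains soluble at steady state. Vehicle should therefore give about 8 μM polymer, while paclitaxel and the highest Tat dose should each give about 14 μM. If all the polymer scattered equally, both plateaus would be about 1.75 times the control, and complete assembly could add only another 7%.

The next step, from polymer to turbidity, holds only for long, thin, separate filaments of similar structure. Paclitaxel binds within the microtubule wall and leaves mostly separate polymers. Tat is strongly basic and is present here in excess over tubulin, whose acidic tails cover the microtubule surface. Such polycations tend to bridge microtubules into bundles, and can also produce sheets, rings or aggregates. The magnesium will compete somewhat, but this dilute phosphate buffer at pH 6.5 is unlikely to screen out the interaction. Closely packed filaments scatter together, so even small bundles could raise turbidity per unit mass by something like twofold, as a rough estimate. That far exceeds any possible gain in assembled tubulin.

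Bound Tat also becomes part of the scattering material. At most it adds 0.2 mg/mL to about 1.4 mg/mL of polymer, or 14% by mass, which is a smaller effect in the same direction. Blank subtraction removes neither contribution, because both depend on the polymer being present.

The Tat plateau will therefore probably be clearly higher than the paclitaxel plateau, although both samples contain about 14 μM polymerized tubulin. The size of the excess cannot be predicted, and it should not be read as greater assembly-promoting activity. Polymer mass should instead be measured by pelleting at 37°C and quantifying tubulin in the pellet and supernatant by SDS-PAGE, which separates it from Tat. Electron microscopy will show whether the Tat product consists of bundled microtubules or other aggregates.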